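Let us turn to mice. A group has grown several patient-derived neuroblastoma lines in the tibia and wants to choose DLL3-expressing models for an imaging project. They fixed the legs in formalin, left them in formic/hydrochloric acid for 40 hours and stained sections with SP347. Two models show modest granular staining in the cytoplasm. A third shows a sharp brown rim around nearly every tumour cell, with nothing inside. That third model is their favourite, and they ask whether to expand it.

They should hold that model back. We tend to think that acid only removes antigen, so whatever survives must be real. Yet a day or two in this mixture can give negative cells membranous SP347 staining, even after fixation, while also weakening true staining. Their most impressive slide could come from a tumour with no DLL3.

Start with the processing record, and confirm the decalcifier and time for every leg. Then record cytoplasmic and membranous staining separately. Genuine expression is typically granular and cytoplasmic, so the first two models can go forward, though their levels may be understated.

Now comes the decision that matters most. Label the third "indeterminate, possible decalcification artefact", no matter how many cells have rims. Keep it out of the positive set, but do not call it negative, because real signal may have been lost.

To settle it, stain fresh sections of tumour that was undecalcified or went through a validated gentle process, ideally from the same leg. Another section of the same block carries the same damage, and an ordinary control never went through the acid.

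Before the next batch, validate the process. Put known negative, low-expressing and higher-expressing material through it in replicate, at the times actually used. Compare with matched material given only 24 hours in neutral buffered formalin. The negative material is what exposes false staining. Formic acid/sodium formate at pH 2.2 is a gentler candidate worth including.

Have two readers calculate H-scores, adding the percentage of weak cells, twice the percentage of moderate cells and three times the percentage of strong cells. Have them check localisation too, since the score ignores it. Accept the process only if negatives stay negative, low expressers stay detectable, the pattern holds and score shifts are comparable to replicate and reader variation.

This local check matters because the evidence is slim, comes from cell lines and covers one antibody. It supports withholding a call, but cannot tell you how often a xenograft will mislead you.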